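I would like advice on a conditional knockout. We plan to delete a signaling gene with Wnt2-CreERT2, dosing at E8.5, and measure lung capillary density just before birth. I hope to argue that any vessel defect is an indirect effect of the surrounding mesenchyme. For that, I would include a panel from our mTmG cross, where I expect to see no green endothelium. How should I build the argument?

Map the lineage with R26R-EYFP, and design the knockout analysis to allow for deletion in endothelium. Your argument requires that the driver spare those cells, but this lineage includes lung capillary endothelium. The mTmG reporter typically shows less than a tenth as many lung cells as EYFP after your pulse, so an empty panel could send you toward the wrong mechanism.

While the mice breed, stain 150 μm slices of your mTmG lungs for endomucin and take confocal stacks. Labeled distal endothelium can be found this way with either reporter.

For any compartment you still want to call spared, mate the driver with EYFP/mTmG animals and compare littermates that inherit different reporters. Give tamoxifen to two or three litters, and withhold it from one as a leak control. Measure overall labeling on a cytometer that separates GFP from YFP, and score that compartment under matched imaging conditions. Meanwhile, describe its label as "not detected."

Keep a direct endothelial effect among your hypotheses, and test sorted endothelial cells for deletion of your gene before attributing the defect to mesenchyme.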